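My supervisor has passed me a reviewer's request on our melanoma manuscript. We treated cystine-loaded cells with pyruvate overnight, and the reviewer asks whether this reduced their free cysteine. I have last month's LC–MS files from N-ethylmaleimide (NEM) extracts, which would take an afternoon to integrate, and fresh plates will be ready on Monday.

A quick integration could have me replying "no change" when free cysteine really fell. NEM, however mild, also collects the cysteine that pyruvate was holding reversibly, so those files show the combined pool.

I will extract Monday's plates in 80% methanol alone and compare 1DC and 3GC, the permanent products of cysteine meeting triose phosphates inside cells. I will report standard-normalised fold changes at matched cell volume, after checking precursor levels and export. These are lightly tested surrogates, so I also need to see them fall when erastin blocks cystine uptake.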